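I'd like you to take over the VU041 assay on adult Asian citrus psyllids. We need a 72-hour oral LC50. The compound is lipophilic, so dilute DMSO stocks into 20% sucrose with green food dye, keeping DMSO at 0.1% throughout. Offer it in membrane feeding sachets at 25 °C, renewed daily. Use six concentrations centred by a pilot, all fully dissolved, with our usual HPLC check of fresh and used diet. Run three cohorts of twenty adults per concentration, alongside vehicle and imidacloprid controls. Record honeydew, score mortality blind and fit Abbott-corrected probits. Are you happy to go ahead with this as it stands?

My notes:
My first thought is delivery. A lipophilic compound in 20% sucrose with only 0.1% DMSO could precipitate or disappear into the membrane, leaving the psyllids with less than the label says. But all six concentrations are fully dissolved, the pilot has centred the range, and sachets are replaced daily. HPLC on fresh and used diet will show any loss, so I'll know what was really on offer.

Next is whether they drink it. VU041 blocks inward rectifier potassium channels, which support salivary and Malpighian tubule secretion, so it could suppress feeding, and over three days some insects might die of starvation or dehydration. Less honeydew could mean either less intake or impaired excretion. That would matter if I were claiming a mechanism or a lethal dose per insect. I've been asked for the dietary concentration that kills half by 72 hours, and death through disrupted feeding legitimately counts towards that. The honeydew record will give the number useful context.

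Could the feeding system itself kill too many? Adult psyllids are phloem feeders that will take sucrose through a membrane, and three days at 25 °C is a modest demand. Dye and solvent are the same in the vehicle group, so any harm from them will appear there, and Abbott's correction handles modest background losses. Imidacloprid will show that the sachets can deliver a lethal exposure. Some contact through the membrane is conceivable, but with the liquid sealed behind it, ingestion should dominate.

That leaves precision. Sixty adults at each of six concentrations gives me 360 treated insects around the expected midpoint, ample for a probit LC50. Three cohorts let me see variation between groups, and blind scoring protects the awkward calls between moribund and dead.

None of these worries uncovers a gap, and I'm confident the design can deliver the requested figure. I'll say yes and run it as written.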